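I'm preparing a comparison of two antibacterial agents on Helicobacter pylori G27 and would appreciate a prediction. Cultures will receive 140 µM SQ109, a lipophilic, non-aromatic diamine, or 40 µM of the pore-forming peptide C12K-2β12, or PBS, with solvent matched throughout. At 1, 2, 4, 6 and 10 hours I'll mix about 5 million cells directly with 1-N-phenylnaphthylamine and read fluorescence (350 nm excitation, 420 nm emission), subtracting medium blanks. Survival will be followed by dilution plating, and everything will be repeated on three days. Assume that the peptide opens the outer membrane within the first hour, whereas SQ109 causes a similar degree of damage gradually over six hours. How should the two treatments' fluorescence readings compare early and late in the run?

The peptide should give much higher fluorescence early, and the two treatments should give similar readings late. Expect the peptide signal to be near its plateau at one hour. SQ109 should start close to PBS, climb through two and four hours, and approach the peptide at six to ten hours.

The probe fluoresces weakly in water and brightly in a hydrophobic environment. An intact outer membrane largely excludes it, while a damaged one admits it to the phospholipids. Because you add fresh probe to a similar number of cells each time, every reading reflects permeability at that moment. Killed cells still contain membrane lipid, so the peptide signal can stay high after colony counts collapse.

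Direct optical interference from SQ109 should be negligible, since it has no aromatic or extended conjugated system to absorb at 350 nm or emit at 420 nm. Solvent is matched, and the blanks account for medium background. The clearest separation should therefore come at one and two hours, with plating showing how closely death follows permeabilisation.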